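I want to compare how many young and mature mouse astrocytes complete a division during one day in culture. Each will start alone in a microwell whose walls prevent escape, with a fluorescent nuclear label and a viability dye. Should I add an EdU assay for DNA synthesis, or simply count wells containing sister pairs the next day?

Best answer: This resembles a known trap, in which a tally of pairs stands in for the rate at which they form. In mouse cortex, about 20% of labelled astrocytes sit in close sister pairs on postnatal days 4, 7 and 21, although division almost ceases. Older sisters apparently stay together, while younger ones disperse and drop out of the tally.

For that distortion to arise, pairs must escape counting at different rates in the two groups. Your walls prevent that. However restless the young sisters are, they remain in one well and get scored, exactly as the mature ones do.

Just count the pairs. For each group, divide the number of wells with two or more cells by the number that started with one, and compare those fractions across independent cultures.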